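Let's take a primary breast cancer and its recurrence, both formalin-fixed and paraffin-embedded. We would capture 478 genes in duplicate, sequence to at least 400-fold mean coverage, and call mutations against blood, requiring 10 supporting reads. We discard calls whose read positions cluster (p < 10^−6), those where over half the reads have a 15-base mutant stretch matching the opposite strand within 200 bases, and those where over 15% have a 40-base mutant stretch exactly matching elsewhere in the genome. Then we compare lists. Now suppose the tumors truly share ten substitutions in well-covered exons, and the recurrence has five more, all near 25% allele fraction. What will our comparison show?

I start with the read supply. At 400-fold coverage and 25% allele fraction, I expect about 100 mutant reads, against a threshold of 10. Even at 100-fold local coverage I would expect 25. Fixation can reduce the number of independent molecules, but it would have to leave only a few dozen at a site to make dropout likely, which seems improbable in well-covered exons captured twice.

Next I wonder whether the filters could remove real mutations by chance. A given 15-base sequence has about a billion possibilities, and the nearby opposite strand offers roughly 400 positions. Allowing for 15 windows spanning the mutation, I get a rough chance of six in a million per site. Real palindromes raise that, but it would need to rise about a thousandfold to give even a 10% chance of losing one of 15 mutations. A random 40-base match is negligible, with about 10^24 possibilities against six billion positions. Pseudogenes and duplications are the real exception, but the mutant stretch must match the other copy exactly, which should be uncommon. Genuine mutations also lie at varied positions within reads, so they should rarely cluster at p < 10^−6.

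Could formalin damage add false differences instead? Cytosine deamination can escape these filters, and 10 reads is only 2.5% at this depth. However, such lesions are scattered and usually at low fractions, so they should seldom recur in both duplicates or approach 25%. Mimicking these mutations would take severely depleted template, which would also show up as poor agreement between duplicates.

I therefore expect the comparison, using calls supported in both duplicates, to show the ten shared substitutions and five found only in the recurrence. That supports a clonally related recurrence with additional mutations undetected in the sampled primary.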